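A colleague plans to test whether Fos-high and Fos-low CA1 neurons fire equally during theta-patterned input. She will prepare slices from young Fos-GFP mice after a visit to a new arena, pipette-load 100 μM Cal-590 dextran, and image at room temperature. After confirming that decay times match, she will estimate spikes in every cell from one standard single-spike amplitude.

Matching decays cannot justify that standard. Under these conditions, Fos-high cells decay similarly yet peak lower for identical spike counts, so her method risks missing their spikes.

She should patch both types in several mice under her imaging conditions, evoke 1, 3, 5, 7 and 9 spikes at 50 Hz, and compare signal per spike. If it differs, she can try dividing each group's integrated signal by its own integral per spike, an unvalidated adjustment requiring steady, near-linear responses. I recommend approving a firing comparison only with calibration or electrical counts.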